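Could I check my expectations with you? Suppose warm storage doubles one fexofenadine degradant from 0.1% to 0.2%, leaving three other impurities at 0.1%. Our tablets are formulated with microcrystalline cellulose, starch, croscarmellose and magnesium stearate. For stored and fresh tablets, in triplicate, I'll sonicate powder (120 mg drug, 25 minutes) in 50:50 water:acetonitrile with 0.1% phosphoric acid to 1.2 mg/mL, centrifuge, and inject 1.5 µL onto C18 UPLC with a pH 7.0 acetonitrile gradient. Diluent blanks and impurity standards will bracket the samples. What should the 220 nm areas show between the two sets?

Let me start with the amounts. At 1.2 mg/mL, a 0.1% impurity is 1.2 µg/mL, so you inject about 1.8 ng, rising to 3.6 ng for the degradant. That should be comfortably measurable by UPLC at 220 nm. Your excipients are largely insoluble and absorb little there, and the blanks will identify diluent and gradient peaks.

The diluent is acidic and probably stronger than the starting mobile phase, so could it distort the peaks? With only 1.5 µL injected, it should be diluted and buffered quickly, and any slight broadening would leave the areas intact. Both sets share the same extraction, and the degradant's response factor cancels when you compare it with itself.

So the stored tablets should show about twice the degradant peak area of the fresh ones, corresponding to 0.2% against 0.1% by your standards. The other three impurity areas should match within replicate scatter. The fexofenadine peak will look unchanged, because a loss of roughly 0.1% is smaller than ordinary assay variation.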